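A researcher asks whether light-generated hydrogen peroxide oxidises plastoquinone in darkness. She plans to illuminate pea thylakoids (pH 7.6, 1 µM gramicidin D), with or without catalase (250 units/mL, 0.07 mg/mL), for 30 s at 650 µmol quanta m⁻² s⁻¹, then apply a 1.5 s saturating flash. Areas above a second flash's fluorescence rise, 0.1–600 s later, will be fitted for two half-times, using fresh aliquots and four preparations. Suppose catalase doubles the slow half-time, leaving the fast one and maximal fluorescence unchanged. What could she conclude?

I'll follow the peroxide first. With no added acceptor, illuminated thylakoids reduce oxygen to superoxide, which yields hydrogen peroxide. Would enough remain to matter? At a rough 10–20 µmol per mg chlorophyll per hour, 30 seconds gives about 80–170 nmol per mg, against perhaps 10–20 nmol of photoactive plastoquinone. Washed thylakoids have little scavenging capacity without ascorbate, so peroxide can persist into darkness in excess over the pool. It crosses membranes readily, so external catalase can drain it.

Catalase turns that peroxide into water and oxygen. Could the oxygen alter reoxidation? At usual chlorophyll concentrations it amounts to around a micromolar, beside roughly 250 µM already dissolved, and it would speed oxidation if anything. I can dismiss that.

Next I follow the pool into the fluorescence area. Could catalase change the readout, or act simply as added protein? It would have to double one half-time while sparing the other and maximal fluorescence. A dilute soluble protein, roughly 0.3 µM here, is unlikely to do that, and a uniform change in signal would not alter a half-time anyway. Gramicidin suppresses energy-dependent quenching, and fresh aliquots prevent earlier probe flashes from reducing the pool again. Inactivated catalase would be a reasonable confirmation, but I would expect no effect.

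She could conclude that peroxide generated in the light contributes to the slow phase of dark plastoquinol oxidation, with no detectable contribution to the fast phase. If the slow routes act in parallel with approximately first-order kinetics, doubling the half-time means that the catalase-sensitive route supplies about half of the slow rate constant. That does not mean half of the whole pool, nor does it show whether peroxide reacts directly with plastoquinol or through an intermediate.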